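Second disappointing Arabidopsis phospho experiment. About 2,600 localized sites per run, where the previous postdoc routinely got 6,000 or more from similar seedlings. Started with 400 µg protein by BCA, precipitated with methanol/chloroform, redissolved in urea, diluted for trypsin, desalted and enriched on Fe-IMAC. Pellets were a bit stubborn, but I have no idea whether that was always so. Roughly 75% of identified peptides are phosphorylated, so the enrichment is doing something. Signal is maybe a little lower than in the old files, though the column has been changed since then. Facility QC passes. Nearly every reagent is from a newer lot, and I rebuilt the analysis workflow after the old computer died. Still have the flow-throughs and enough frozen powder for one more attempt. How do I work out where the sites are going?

My best bet is protein left in those stubborn pellets, since 75% specificity says little about recovery. Save the powder while you check:

1. Search old raw files with your new workflow. If they also give about 2,600 sites, check localization thresholds, site counting and match between runs.
2. Desalt and assay the flow-throughs, which contain most of the input peptide. Much below 200 µg suggests upstream losses.
3. Re-enrich a flow-through with proven beads and fresh loading buffer. Plentiful phosphopeptides indicate poor capture.
4. Compare old and new peak widths and missed cleavages, and inject phosphopeptide standards, since ordinary QC can miss losses on metal surfaces.

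If recovery is low, rehearse on spare seedlings, keeping pellets damp and sonicating, or switching to SDS with S-Trap. Measure peptide yield before enriching.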